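You might look at mouse fetal ovaries stained for TEX14 and announce that bridges between germ cells nearly double in two days. But the bridges acquire that protein gradually. You'd be watching existing connections become visible.

Now reverse it. Strip a protein's sugars with PNGase F, and an antibody may stop seeing it, possibly because the enzyme also changes an amino acid in its binding site. Both times, detectability moves while the amount holds still.

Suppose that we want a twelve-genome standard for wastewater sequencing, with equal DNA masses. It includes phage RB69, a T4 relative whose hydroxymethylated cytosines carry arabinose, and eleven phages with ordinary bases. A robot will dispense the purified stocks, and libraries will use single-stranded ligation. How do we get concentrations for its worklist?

Again our target comes in different forms, and a selective probe may see only part of one. Substitute a fluorescent dye for those antibodies, and RB69 for the young bridge or stripped protein. The robot would compensate for a low reading by overdosing.

With T4, which carries glucose instead, Qubit seems to read threefold low, probably because of the modification. Ligation recovers enough to give roughly two to three and a half times the nominal share. Drastic loss comes with multiple displacement amplification.

A different sugar makes this only a suspicion. So purify away RNA and nucleotides, and measure every stock by absorbance and dye. If RB69's absorbance-to-dye ratio clearly exceeds the others, give the robot the absorbance values.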